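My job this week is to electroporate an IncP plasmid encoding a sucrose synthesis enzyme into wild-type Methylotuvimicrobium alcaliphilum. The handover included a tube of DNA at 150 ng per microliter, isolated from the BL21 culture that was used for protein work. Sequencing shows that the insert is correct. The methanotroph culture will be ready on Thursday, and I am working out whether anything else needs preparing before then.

The DNA needs remaking. BL21 has Dam but lacks Dcm, and plasmid without Dcm methylation may give no colonies in this recipient, however correct its sequence. I am inferring BL21's unsuitability from its genotype, but a new prep costs only a couple of days. I will transform Dam⁺ Dcm⁺ DH10B today, purify from that, and pulse equal amounts of old and new DNA to check. If the new prep also establishes poorly, I will consider a recipient cured of its native plasmid, which may hinder IncP vectors even in conjugations.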